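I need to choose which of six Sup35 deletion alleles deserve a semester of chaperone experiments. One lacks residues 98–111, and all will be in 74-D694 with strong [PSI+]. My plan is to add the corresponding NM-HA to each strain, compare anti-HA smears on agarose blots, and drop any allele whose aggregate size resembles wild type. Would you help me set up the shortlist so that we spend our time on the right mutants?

Build the shortlist from strains without NM-HA, probing with anti-Sup35 at matched Sup35 levels. Your current rule would discard the 98–111 deletion: its aggregates are slightly enlarged, but even one copy of the matching fragment erases the difference from wild type. Masking varies by allele, so the other five need their own untagged comparisons.

Advance the alleles with reproducible shifts. For the chaperone work, give each a matching full-length Sup35 with three HA epitopes between M and C, and proceed once that strain reproduces its untagged size result.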